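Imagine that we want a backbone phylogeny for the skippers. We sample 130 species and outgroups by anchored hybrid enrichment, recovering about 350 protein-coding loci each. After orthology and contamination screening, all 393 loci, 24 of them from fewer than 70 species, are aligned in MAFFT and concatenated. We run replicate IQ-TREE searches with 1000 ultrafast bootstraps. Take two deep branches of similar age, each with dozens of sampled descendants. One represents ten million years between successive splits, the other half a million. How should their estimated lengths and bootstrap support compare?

I start from the fact that a branch's length is substitution rate multiplied by time. At similar rates, ten million years should accumulate about twenty times as much change as half a million. If I assume roughly 150,000 aligned sites and 0.002 substitutions per site per million years, that gives about 3,000 changes against 150. Later substitutions will obscure some of these, but the branches are similarly old, and dense sampling of descendants helps reconstruct both.

Could gaps in the matrix upset this? Recovering about 350 of 393 loci means roughly 89 percent occupancy, and the 24 sparse loci are only 6 percent of the total. IQ-TREE treats missing sequence as unknown, so trouble would require whole clades to share few loci, or absence to be strongly tied to evolutionary rate. With dozens of descendants per branch, most loci should inform both splits. I expect dropping those 24 to change little.

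I take incomplete lineage sorting more seriously for the short branch. Half a million years may be comparable to coalescence times in large butterfly populations, so many genes could have conflicting histories. That can distort its concatenated length and even yield strong support for a wrong resolution. It should hardly affect the ten-million-year branch, so it is very unlikely to reverse the comparison.

I therefore expect the ten-million-year branch to be clearly longer, on the order of twentyfold though not precisely so, with ultrafast bootstrap support at or near 100. The half-million-year branch should be very short and is much more likely to have reduced support or to change between searches. It could still reach 100 with this much sequence, since support saturates and does not scale with length, so I would check gene concordance and a coalescent tree before calling it resolved.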